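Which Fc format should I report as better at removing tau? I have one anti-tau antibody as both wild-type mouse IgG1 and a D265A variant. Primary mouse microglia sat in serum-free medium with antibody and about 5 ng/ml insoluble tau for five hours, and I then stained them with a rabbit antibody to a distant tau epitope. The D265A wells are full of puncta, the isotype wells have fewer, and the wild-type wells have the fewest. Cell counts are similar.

Most people count more puncta as better uptake, but that can reverse the ranking, because staining shows uptake minus degradation. Wild-type IgG1 engages Fcγ receptors and promotes lysosomal clearance, which can halve the signal. D265A complexes apparently still enter but are poorly degraded, which can double it.

Measure above-background tau spot area per viable cell, divide by the isotype value to get R, and rank by 1 − R across three preparations. Your wild type leads. The rebound with identical variable domains also argues against the antibody simply hiding tau from your stain.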